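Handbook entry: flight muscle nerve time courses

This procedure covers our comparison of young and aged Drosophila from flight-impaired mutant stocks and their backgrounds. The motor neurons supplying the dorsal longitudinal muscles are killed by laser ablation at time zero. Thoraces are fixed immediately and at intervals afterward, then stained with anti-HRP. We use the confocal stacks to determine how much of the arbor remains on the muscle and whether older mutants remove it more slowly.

HRP marks neuronal membrane whether or not synapses survive. Judging synaptic health in living, aging arbors therefore requires Synapsin and dPak scoring. Here the neurons are dead and leftover membrane is the quantity of interest, so ordinary tracing is appropriate.

1. Image the same fiber, region and depth, because sampled volume affects length.
2. Sum all HRP-positive neurite segments, since detached pieces also await removal.
3. Divide by each group's time-zero mean, because starting sizes may differ.
4. Compare time courses with the matching background at each age, to separate the mutation's effect from normal aging.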